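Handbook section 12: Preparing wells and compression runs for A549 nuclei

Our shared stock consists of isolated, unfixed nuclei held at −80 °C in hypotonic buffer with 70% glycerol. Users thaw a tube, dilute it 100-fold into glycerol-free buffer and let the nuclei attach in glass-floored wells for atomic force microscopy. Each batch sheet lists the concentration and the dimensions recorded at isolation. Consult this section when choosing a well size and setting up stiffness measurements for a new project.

1. Measure thawed nuclei under your working conditions before choosing any dimensions. Split one preparation and size at least 20 fresh and 20 thawed nuclei in the final buffer on the intended surface. Stored nuclei can remain about a quarter narrower and a third lower after dilution, so the batch sheet may badly overstate their size.

2. Repeat the measurement at your actual delay after thawing. Slow recovery has been neither established nor ruled out.

3. Record width and height independently, because attachment flattens nuclei. Width is the mean of the long and short optical axes. Height is the difference between probe contact on the nucleus and on neighbouring glass, or it can be read from a calibrated stack.

4. If you must sketch a design first, use 0.74 times the fresh width and 0.67 times the fresh height. These are provisional values with a slim basis, and suspended nuclei may be rounder. Do not apply them to fixed nuclei, nuclei frozen inside cells or other storage media.

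5. Select wells from the full thawed distribution, then add clearance. Individual widths vary by a few micrometres, so you may need more than one size.

6. Fit each compression curve using that nucleus's half-width R and height h. Enter the adhesive contact radius, √(R(2R − h)), into a two-plate model with adhesion, since the nucleus already has a contact patch before loading begins.

7. Compare stiffness only at matching storage history, indentation and frequency, and plot it against size. Smaller nuclei tend to appear stiffer, and shrinkage could roughly double the modulus. This is an extrapolation, so test it against a fresh control.

8. Keep checking size even when the curves look normal. Thawed nuclei can retain their softer, more viscous response at shallow indentation despite losing more than half their volume.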